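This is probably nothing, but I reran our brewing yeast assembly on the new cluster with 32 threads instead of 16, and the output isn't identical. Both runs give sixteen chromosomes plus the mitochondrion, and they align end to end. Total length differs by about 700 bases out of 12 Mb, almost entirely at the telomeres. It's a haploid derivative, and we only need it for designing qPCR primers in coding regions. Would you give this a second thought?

No, I wouldn't. Many assemblers process reads in a slightly different order when the thread count changes, so ties get broken differently, and repetitive telomeres are just where that shows. Sixteen chromosomes aligning end to end is the agreement that matters.

Pick either assembly, note the software version and thread count, and design your primers. The usual specificity search against the whole assembly is all you need, mainly because yeast has many close paralogues.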